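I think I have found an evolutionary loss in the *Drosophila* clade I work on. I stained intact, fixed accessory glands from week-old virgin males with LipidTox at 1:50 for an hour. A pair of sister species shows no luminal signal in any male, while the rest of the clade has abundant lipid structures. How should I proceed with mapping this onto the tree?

Mapping now could turn a dye barrier into an evolutionary loss. Those sisters may simply have gland walls that exclude LipidTox, however many males you examine. Code both as unknown.

Puncture new glands, including some from a positive species, and restain. Image retained secretion near the hole. LipidTox-positive structures there mean the trait is present. Code absence only if opened glands stay negative with both LipidTox and LysoTracker Deep Red (1:100, one hour), and differential interference contrast shows no similar structures. Infer no loss from conflicting results.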